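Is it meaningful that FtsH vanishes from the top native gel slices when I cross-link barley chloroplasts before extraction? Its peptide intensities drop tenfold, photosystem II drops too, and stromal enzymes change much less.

It is probably an extraction artefact. FtsH and photosystem II are both in the thylakoid membrane, so losing them together while stromal enzymes persist points to poor membrane recovery. I would consider three causes, in this order.

1. The cross-linked thylakoids resist detergent and are lost in the clearing spin. A greener pellet and paler supernatant would give this away. After cross-linking, digitonin extracts little and dodecyl maltoside mainly releases smaller complexes, so use SDS and let the links hold the assemblies together. Start with about 1 mM of an NHS ester such as DSBU at 0.3 mg chlorophyll per ml for two hours at room temperature, and try half and twice that dose for barley. Quench with 50 mM Tris for 15 minutes, then wash and solubilise in 1% SDS for 20 minutes at room temperature. Run without Coomassie, with 0.1% SDS in the cathode buffer, and treat masses as apparent.

2. The complexes dissolve but are too large to enter the gel. The extract would then be normally green, with colour stuck in the well. Reduce the cross-linking, use a large-pore gradient gel, and include the well and any stacking gel among your slices.

3. The proteins are present but yield fewer identifiable peptides, because modified lysines block trypsin and change peptide masses. The bands would look normal, and lysine-free peptides flanked by arginine cleavage sites would suffer least. Search with the hydrolysed and quenched cross-linker as variable modifications, allowing three missed cleavages.

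To tell these apart, split one preparation into a vehicle control and the three doses, comparing your present detergent with SDS. Measure chlorophyll before and after the clearing spin, then blot equal proportions of total, supernatant and pellet for FtsH and D1. Dot blots of SDS extracts help here, because heavily cross-linked material may not enter even an SDS gel. Use the dose that recovers most FtsH in the top slices, checking that this signal is absent from the SDS vehicle control.

Meanwhile, sum your existing unnormalised FtsH intensities over the whole lane. If the total is preserved, FtsH has moved to other slices, which would be worth following up if it repeats at normal extraction yield.

If even SDS extracts poorly, or you need native complexes, solubilise first in digitonin and cross-link the cleared extract in an amine-free buffer, accepting that some weak partners may be lost.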